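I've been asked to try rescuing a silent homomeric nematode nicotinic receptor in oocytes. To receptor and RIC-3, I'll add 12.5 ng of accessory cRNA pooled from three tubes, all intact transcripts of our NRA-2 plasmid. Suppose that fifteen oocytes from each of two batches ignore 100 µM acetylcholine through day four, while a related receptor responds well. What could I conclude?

A negative result from a mixture makes me hesitate, since one ingredient can mask another's benefit. That happens with oocyte accessory proteins: helpers that each rescue a receptor can shrink or abolish its current together, probably by disturbing assembly, or perhaps by overloading translation. A failed pool of different helpers therefore doesn't exclude its members.

But that requires several different additions, or the extra RNA that they bring. My three tubes encode the same protein, and together they supply one ordinary dose. As far as the oocyte is concerned, this is a single addition to RIC-3, and testing the tubes separately would only repeat it.

I can take the result at face value, and report that NRA-2 gives no detectable rescue of this receptor under these conditions.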